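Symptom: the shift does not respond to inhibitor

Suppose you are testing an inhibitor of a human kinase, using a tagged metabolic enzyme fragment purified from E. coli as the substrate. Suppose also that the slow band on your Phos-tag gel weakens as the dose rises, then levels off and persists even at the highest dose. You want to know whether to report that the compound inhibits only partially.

Check whether the band was there before the reaction. Substrates from E. coli can arrive phosphorylated, and no inhibitor can prevent a shift that already exists.

Run the substrate alone, with and without alkaline phosphatase. If the slow band moves to the fast position, dephosphorylate the stock, remove the phosphatase and repeat the titration. Include time-zero and kinase-free samples, as a remnant may persist. Subtract the time-zero shifted fraction at every dose, and report partial inhibition only if the plateau still stands above those controls.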